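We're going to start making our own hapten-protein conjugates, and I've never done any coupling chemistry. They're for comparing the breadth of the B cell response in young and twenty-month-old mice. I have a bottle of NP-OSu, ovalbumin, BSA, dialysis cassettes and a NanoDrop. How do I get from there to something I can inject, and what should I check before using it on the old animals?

The coupling takes an afternoon plus dialysis, as NP-OSu reacts readily with lysines. For breadth, aim for two conjugates, about 3 NP per OVA, which tends to favour OVA-specific cells, and about 9, which favours NP but leaves a sizeable OVA response. Heavy coupling (high teens and up) lets the narrow anti-NP response swamp the carrier response, which could hide an age difference.

Dissolve OVA at 5 to 10 mg/ml in 0.1 M sodium bicarbonate, pH 8.3, avoiding Tris, glycine and azide. Warm the NP-OSu bottle before opening, since moisture destroys it, and make a fresh 10 mg/ml solution in anhydrous DMF or DMSO. Efficiency varies, so try 1:1, 5:1 and 10:1 molar ratios, about 6.5, 33 and 65 µl per 10 mg OVA, going to 20:1 (130 µl) if coupling is poor. Add dropwise while stirring, keeping solvent below 10%, and leave for two hours at room temperature in the dark. Dialyse against cold PBS, with at least four changes over two days. Make BSA conjugates similarly for ELISAs, aiming for about 2 to 4 and over 20 NP to detect high-affinity and total antibody.

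Spin, sterile-filter, then measure NP at 430 nm in pH 8.5 buffer, using an extinction coefficient of 4,230 per molar per cm (check the NanoDrop's reported path length). Measure protein by Bradford or BCA against OVA or BSA as appropriate, because NP also absorbs at 280 nm. Divide molar NP by molar protein, taking OVA as 45 kDa and BSA as 66 kDa. Check by ELISA that anti-OVA antibodies still bind your NP-OVA. Freeze single-use aliquots, enough for the whole study.

Test endotoxin, ideally getting below 1 EU per dose, because ordinary OVA is often contaminated and old mice are more sensitive to LPS. If yours is dirty, buying low-endotoxin OVA is easiest. A usual dose is 50 µg intraperitoneally in 200 µl, mixed 1:1 with alum for 30 minutes.

Before using the old animals, pilot each batch and plain OVA in three or four young mice. On your planned harvest day, say day 10 to 14, pick two batches giving clear NP-binding and OVA-binding germinal centre populations, with opposite leaders. If NP always dominates, couple more lightly or mix in plain OVA. Then compare the ratio of the two populations between ages. If age strengthens dominance, the leader should gain with both conjugates. Clonal breadth within each population still needs sequencing.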